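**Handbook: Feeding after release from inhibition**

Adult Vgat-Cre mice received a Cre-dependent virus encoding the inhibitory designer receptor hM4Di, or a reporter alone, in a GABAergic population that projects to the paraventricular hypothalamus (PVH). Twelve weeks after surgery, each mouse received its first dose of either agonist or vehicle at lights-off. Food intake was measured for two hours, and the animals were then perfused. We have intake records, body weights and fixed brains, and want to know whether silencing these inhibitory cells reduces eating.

Analyze this as an ordinary acute manipulation. Neuron loss becomes a concern when inhibition is removed for weeks, as with adult GABA-A γ2 deletion, which can leave a lesion by weeks eight to twelve. Here the receptor waited twelve weeks for its agonist, and inhibition was reduced for only two hours. Serial survival cohorts and gene replacement are therefore unnecessary.

1. Confirm expression and placement with the scorer blind to intake. Apply the exclusion criteria set before the experiment, because a missed injection does not test the intended cells.

2. Compare body weights across the four groups before dosing. Size affects intake, so a chance imbalance could resemble a treatment effect.

3. Calculate each animal's intake as food offered minus food remaining minus spillage. Crumbs in the bedding would otherwise count as food eaten.

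4. Subtract mean vehicle intake from mean agonist intake within each virus group. Then subtract the reporter group's difference from the hM4Di group's difference. This accounts for effects that the agonist has without the receptor.

5. Test that contrast as the virus-by-drug interaction in a two-way analysis of variance, and report its confidence interval. Use the mouse as the unit, since each animal received one treatment.

6. Stain PVH sections for c-Fos and average the counts within each mouse. An increase specific to hM4Di animals given agonist supports the idea that the downstream neurons were released from inhibition. Remember that eating also affects c-Fos.

7. Report the result as the immediate effect of silencing this population. Reduced intake would agree with the known suppression of feeding by acute PVH activation. Because an injected agonist also silences the population's output to other targets, do not assign the whole effect to the PVH projection.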